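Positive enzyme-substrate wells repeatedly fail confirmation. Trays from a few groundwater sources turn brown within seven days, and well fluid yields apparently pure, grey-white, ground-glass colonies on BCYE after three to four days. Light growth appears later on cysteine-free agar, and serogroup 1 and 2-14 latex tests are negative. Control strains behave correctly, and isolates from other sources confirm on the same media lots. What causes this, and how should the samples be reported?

My best bet is an atypical L. pneumophila. Some groundwater isolates grow slowly and sparsely without cysteine and also miss both latex reagents, so the two tests wrongly reject them together. How widespread they are is unknown. The colony appearance and timing fit, but you need an independent identification. The possibilities, likeliest first, are these:

- It is latex-negative L. pneumophila, growing weakly without cysteine either unaided or on carryover from a heavy inoculum.
- It is a non-Legionella that turns the substrate brown, such as Stenotrophomonas maltophilia. Such false positives can recur at particular sources.
- It is another Legionella species, although these seldom give a tray signal. A few, notably L. oakridgensis, can adapt to growth without cysteine.

The quickest check is L. pneumophila mip qPCR directly on well fluid. Spin 1 mL at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL per 10 µL reaction. Alternatively, run MALDI-TOF in duplicate on an isolate from each source, requiring at least one score above 2.00. "No identification" is inconclusive. A Legionella spp. PCR will pick up other species. Fall back on a reference laboratory for mip or 16S sequencing, and freeze the isolates now.

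Meanwhile, make a faint saline suspension of one colony and streak 1 µL onto cysteine-free agar, blood agar and finally BCYE. Incubate at 36°C for five days, and passage any cysteine-free growth onto the same medium. Carryover growth should disappear, but atypical L. pneumophila can keep growing, so persistence does not prove a false positive. Also plate the well fluid on GVPC after acid treatment to uncover any hidden Legionella.

For now, report "presumptive L. pneumophila, identification pending" with a provisional MPN. If it exceeds an action level, tell the client promptly and seek both qPCR and MALDI-TOF. If either identifies L. pneumophila, the MPN stands, with the cysteine and latex results noted. Report another species as detected, and count it by ISO 11731, since the tray is not validated for that. Before calling a false positive, test the other positive wells and any dilution trays. If you find only non-Legionella and the wells are PCR negative, recalculate without those wells, reporting L. pneumophila as not detected if none remain and noting the interference. Sources with repeated, proven interference are best moved to plate culture.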